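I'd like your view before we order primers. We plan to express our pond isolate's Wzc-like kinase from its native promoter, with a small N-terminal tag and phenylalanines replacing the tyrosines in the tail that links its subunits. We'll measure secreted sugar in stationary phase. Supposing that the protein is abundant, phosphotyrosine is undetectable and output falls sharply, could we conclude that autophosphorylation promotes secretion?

Those controls would show that you had removed what you intended, but not what else went with it. When a surface has several uses, one mutation can spoil them all and make the best-known use look essential. In mammary cells, a YAP mutant designed to lose its partner TEAD also binds another partner poorly, and abolishes responses that TEAD depletion actually increases.

Your tail carries phosphate and links subunits, so a failure of linking could masquerade as a need for phosphate. You could claim only that the tyrosines matter. Indeed, phenylalanine can mimic phosphorylation and invert the answer, probably because the link needs a free hydroxyl.

Order primers instead for a Walker A lysine-to-alanine change and a phosphatase deletion, and build both singles and the double with normal tails. Keep your blots and sugar assay. Higher output from the dead kinase and lower output from the deletion would mean inhibition, while the reverse would support your idea. In either case, the double should resemble the dead kinase.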